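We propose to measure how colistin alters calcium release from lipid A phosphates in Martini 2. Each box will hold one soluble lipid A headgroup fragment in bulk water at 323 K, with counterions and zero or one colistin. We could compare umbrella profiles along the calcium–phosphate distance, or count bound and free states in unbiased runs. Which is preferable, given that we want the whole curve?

Review: Pulling an ion from its partners invites the question of whether the material around it changes state, since a profile would then include that change. This happens in Martini 2 lipopolysaccharide membranes. Calcium depletion can freeze the headgroup layer, earlier with colistin, and may invert the peptide's apparent effect, so each window there needs density maps and phosphate fluctuations.

That collective freezing requires a layer of packed headgroups, however, and this box contains a single dissolved fragment in warm water. There is no such layer to solidify.

Take the umbrella route, which covers the high-energy distances that unbiased runs seldom visit. Check histogram overlap and convergence, align the curves at large separation, and compare them in the ordinary way.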